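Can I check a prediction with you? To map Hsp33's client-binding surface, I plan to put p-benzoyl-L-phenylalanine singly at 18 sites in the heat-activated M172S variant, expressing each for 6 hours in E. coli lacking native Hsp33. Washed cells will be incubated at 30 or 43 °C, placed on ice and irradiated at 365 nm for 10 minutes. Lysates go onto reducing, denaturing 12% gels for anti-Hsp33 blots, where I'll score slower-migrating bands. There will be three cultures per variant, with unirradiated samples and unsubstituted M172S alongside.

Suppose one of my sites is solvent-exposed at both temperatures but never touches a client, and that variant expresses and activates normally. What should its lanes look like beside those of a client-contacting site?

I'd start with what the benzophenone needs in order to react. At 365 nm it forms a short-lived triplet that attacks a suitably oriented C–H bond within roughly 3 Å. If there is only water nearby, it mostly returns to its ground state. Exposure to solvent therefore produces no shift in itself, and that protein should run as the monomer, near 33 kDa.

I do wonder about the crowded cytoplasm, since the probe can be excited repeatedly over ten minutes and will bump into plenty of proteins. For that to spoil the comparison, though, passing encounters would have to rival a bound client. Benzophenone is fairly inefficient even when held against its target, and random neighbours spend far less time at the right distance and angle. Their products would also be spread over many molecular weights, so I'd expect a faint haze at most, without much dependence on the earlier heat treatment.

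A contacting site is quite different. At 43 °C, Hsp33 opens and binds unfolding proteins, and those complexes should largely persist on ice because client release is slow. The probe then gets repeated chances at a polypeptide held beside it. The resulting carbon–carbon bond survives SDS and reducing agent, and because Hsp33 has many clients, the products will have many sizes. Any bands also present without irradiation or in unsubstituted M172S can be set aside as background.

So your exposed, non-contacting variant should show a strong monomer band with little or nothing extra above it, looking much the same after 30 and 43 °C and close to its controls. The client-contacting variant should show the monomer plus a UV-dependent ladder or smear of slower bands, weak after 30 °C and clearly stronger after 43 °C.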